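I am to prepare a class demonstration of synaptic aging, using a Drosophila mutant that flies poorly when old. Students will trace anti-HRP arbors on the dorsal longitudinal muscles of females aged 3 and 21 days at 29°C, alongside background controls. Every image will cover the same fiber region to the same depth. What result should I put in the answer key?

Unequal sampling volume would distort length, but the fixed imaging takes care of that.

I am less happy that mere presence is standing in for health. A system can meet a modest demand while failing a greater one, and so look better than it is. Hormone-deficient larvae given cholesterol can manage a moult, probably on residual enzyme activity, without being able to finish development.

Keeping membrane is the modest demand here, and my students could conclude that nothing has decayed. From what is known of such mutants, I should expect unchanged or longer arbors, though background and perturbation can alter the direction.

The key should say that, and predict a falling share of boutons with Synapsin and dPak, which is much more consistent. I will add both stains and pilot this line. Students will pick boutons by HRP alone, calculate the percentage positive for each marker, and compare the decline with controls.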